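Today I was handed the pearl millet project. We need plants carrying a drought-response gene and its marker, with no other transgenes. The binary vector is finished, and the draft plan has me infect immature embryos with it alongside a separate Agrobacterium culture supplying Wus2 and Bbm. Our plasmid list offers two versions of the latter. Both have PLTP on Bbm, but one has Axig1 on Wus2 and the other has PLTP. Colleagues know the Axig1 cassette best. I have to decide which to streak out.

I should streak out the version with PLTP on both genes. The plants I keep will come from cells that never got Wus2, so nearby cells must make enough WUS protein to stimulate them. That calls for a strong promoter. My colleagues' weak Axig1 cassette is adequate when a cell supplies itself, but here it could leave me with no plants at all. The evidence is thin and comes from sorghum and maize, so I will try both on a small millet batch and count morphogene-free transgenic events before committing the rest.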